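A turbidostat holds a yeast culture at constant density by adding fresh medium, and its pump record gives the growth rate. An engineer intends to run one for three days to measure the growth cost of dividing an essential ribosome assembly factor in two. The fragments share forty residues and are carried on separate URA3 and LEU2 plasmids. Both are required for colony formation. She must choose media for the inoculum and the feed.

Recombination through the overlap can produce viable, intact-gene cells needing only one plasmid. Let their doubling time be Tr and the split strain's be Ts. The populations multiply by 2^(t/Tr) and 2^(t/Ts). Dilution removes both equally, so their ratio multiplies by 2^[t(1/Tr − 1/Ts)]. Assuming two and four hours gives eightfold in twelve hours, progressively hiding the growth cost.

Under double selection, recombinants that lose a marker stop dividing. Therefore, omit uracil and leucine from plates, inoculum and feed. Recombinants keeping both markers escape this argument, so immunoblot samples and reject runs containing full-length protein.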